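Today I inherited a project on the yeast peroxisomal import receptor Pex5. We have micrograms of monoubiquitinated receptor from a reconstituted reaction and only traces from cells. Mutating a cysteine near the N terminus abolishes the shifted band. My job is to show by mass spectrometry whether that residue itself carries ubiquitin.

I could dismiss a thioester as too fragile, but I only need some to last. With micrograms, cysteine-bound diglycine, like the serine-bound form, can withstand boiling, a gel and trypsin. I'll omit thiols and iodoacetamide and search for 114.0429 Da, including on cysteine. Precedent is slim, so a charged E2 and its charged catalytic serine mutant will test my handling.

Heat and prolonged alkaline digestion can still cost me conjugate. The cellular traces get room-temperature SDS, and if they show nothing, I'll evaluate a short acidic digest before discounting lability.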